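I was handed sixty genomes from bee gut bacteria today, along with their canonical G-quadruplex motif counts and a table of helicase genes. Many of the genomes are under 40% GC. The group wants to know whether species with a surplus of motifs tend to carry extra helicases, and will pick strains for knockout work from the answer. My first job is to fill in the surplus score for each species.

Everything downstream rests on my expected counts. Low-GC genomes can contain kilobase-scale G-rich patches where motifs come easily. If I scramble whole genomes, I lose those patches and may end up correlating helicases with patchiness.

So I'll shuffle inside each 1-kb window, keeping dinucleotide counts, stitch the windows back in order and rescan both strands, 1,000 times per genome. My score will be log2((observed + 0.5)/(local mean + 0.5)). I'll check its sensitivity with 200-bp windows. I should be prepared to lose most of the apparent surpluses before anyone chooses strains.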